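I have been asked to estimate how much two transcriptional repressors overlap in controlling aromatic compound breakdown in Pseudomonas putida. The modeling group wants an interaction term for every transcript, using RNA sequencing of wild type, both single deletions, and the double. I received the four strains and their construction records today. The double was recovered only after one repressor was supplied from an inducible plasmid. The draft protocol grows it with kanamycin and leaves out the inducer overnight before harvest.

The double still carries a repressor gene, and nobody has shown that it needs it. Poor recovery could reflect recombination bias. My interaction term, in log expression, is double minus single A minus single B plus wild type. Any effect of promoter leak or kanamycin goes straight into it.

I will freeze the strain and attempt curing, with independent cultures diluted 1:1,000 daily in rich medium without drug or inducer. Replica plating each passage will identify the earliest sensitive clones. PCR must confirm both deletions and the absence of the plasmid and its insert.

Next I will sequence the parent, intermediate, and cured genomes, because an inherited mutation could masquerade as an interaction. Any additional damaged gene gets two tests: restoring its expression to see whether growth worsens, and disrupting it in the parent to see whether transcripts shift.

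Only then will I collect RNA and growth curves from four plasmid-free strains without additives. Success elsewhere is thin evidence for this pair. If the plasmid persists while a control loses it, or cured cells are very sick or need suppressors, I will measure residual repressor and have it modeled as depletion.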